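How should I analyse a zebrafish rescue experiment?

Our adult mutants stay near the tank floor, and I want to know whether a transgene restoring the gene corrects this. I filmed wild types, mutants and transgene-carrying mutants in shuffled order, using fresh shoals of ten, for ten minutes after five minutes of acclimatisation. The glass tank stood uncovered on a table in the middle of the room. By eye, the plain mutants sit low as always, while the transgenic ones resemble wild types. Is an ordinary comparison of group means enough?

Yes, compare the group means, with the shoal as your unit.

Normal-looking depth deserves suspicion when it comes from a covered chamber, because shelter can remove the exposure that drives a mutant downwards without changing the wild types. Your tank was open to the room, and the plain mutants showed their usual behaviour there. No enclosure was present to produce a false recovery, so your existing videos can answer the question.

1. Decide how large a remaining difference from wild type would matter biologically. Write this margin down before calculating anything.
2. Hide the group labels and divide the water column into equal thirds. Count fish in each zone at regular intervals over the ten minutes. If you use tracking software, check some frames by hand, particularly where fish overlap near the floor.
3. Average the proportions within each shoal. Fish swimming together influence one another, and successive frames are correlated, so neither counts as an independent replicate.
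4. Fit a linear model to the bottom-third shoal means, with group as a factor and recording day as a block if relevant. Inspect the residuals, since proportions near zero or one can have unequal variances.
5. Estimate three contrasts with confidence intervals. Mutant minus wild type measures the defect. Transgenic mutant minus plain mutant measures the rescue. Transgenic mutant minus wild type measures what remains.
6. Plot every shoal, and show the middle and top zones too, so that readers can see whether the whole distribution has recovered.

Claim rescue if the second contrast shows a clear reduction. Call it complete only if the interval for the third lies within your margin, since a nonsignificant difference alone does not establish equivalence. Describe the tank's position and lighting, and state the conclusion as correction of bottom-dwelling under those conditions.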